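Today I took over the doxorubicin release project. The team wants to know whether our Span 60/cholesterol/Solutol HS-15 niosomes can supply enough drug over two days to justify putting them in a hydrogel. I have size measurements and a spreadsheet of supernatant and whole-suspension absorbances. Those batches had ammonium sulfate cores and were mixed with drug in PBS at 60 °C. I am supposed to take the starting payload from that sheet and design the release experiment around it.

Everything downstream rests on that payload, and the sheet probably understates what these vesicles can carry. The 60 °C step belongs to liposomes. Our membranes let doxorubicin through at ambient temperature, and heat seems to run down the gradient that holds it. PBS costs us too: pH 9 Tris should give about twofold higher measured entrapment, likely because more drug is neutral and can cross. I will make new material.

1. I will hydrate a 55:35:10 molar mixture of Span 60, cholesterol and Solutol in 120 mM ammonium sulfate.
2. I will sonicate and extrude while the vesicles are empty, since sizing can spill cargo.
3. Just before loading, I will replace the outside solution with 0.1 M Tris, pH 9.0.
4. I will add 0.5 mL of 1 mg/mL doxorubicin in saline to 4.5 mL of vesicles, starting near 1:10 drug to membrane by mass.
5. The tube will sit unstirred in a dark drawer at room temperature. I will sample at 15, 30 and 60 minutes, because uptake can peak and decline.
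6. Each time, I will save some whole suspension and promptly pellet the remainder at 4 °C. After diluting suspension and supernatant equally in 1:1 isopropanol and Tris, I will read them at 482 nm against matched standards. Percent entrapment is 100 × (1 − supernatant concentration/total concentration).
7. In parallel, I will load vesicles with Tris on both sides, which may take up a substantial share without a gradient. Alkali can precipitate or degrade doxorubicin, so I will also spin a vesicle-free sample and compare total drug before and after loading.
8. I will remove free drug, probably a third or more, which would otherwise look like burst release.

These conditions rest on little replication, so I will heat one aliquot as a check. The release design can then use the measured payload of the purified batch.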